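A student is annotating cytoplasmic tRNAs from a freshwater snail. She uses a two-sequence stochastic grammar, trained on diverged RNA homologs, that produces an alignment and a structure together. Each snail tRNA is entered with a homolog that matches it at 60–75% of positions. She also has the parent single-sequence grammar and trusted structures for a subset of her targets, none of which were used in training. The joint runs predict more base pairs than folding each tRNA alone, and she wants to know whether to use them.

Question 1. When would additional pairs from this kind of grammar be suspect, and does that apply here?

Answer. They would be suspect if the two inputs were identical. Training on diverged homologs can teach a grammar that unchanged positions tend to pair, and in identical inputs every loop position is unchanged too. This is the likely, though unproven, reason that such runs yield more pairs with no net gain in correct ones. Her partners, however, differ from their targets at 25–40% of positions. The uniform conservation behind the problem is absent, and her inputs fall within the recommended band of about 55–80% identity. The additional pairs may well be real ones that single-sequence folding missed.

Question 2. How should she evaluate the predictions?

Answer. A standard benchmark is enough. She should make sure that both grammars were trained on the same structures, then fold each trusted target once alone and once with its homolog. Considering only the snail sequence, she counts the reference pairs, the predicted pairs and the correct pairs. She then calculates sensitivity as correct/reference and positive predictive value (PPV) as correct/predicted, and reports them separately. Dividing sensitivity by PPV gives the number of predicted pairs per reference pair. A rise in that number is no fault when both accuracy measures rise with it.

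Question 3. What should she expect, and which structures should go into the annotation?

Answer. She should expect both measures to improve, because homologs at this distance are similar enough to align and different enough to show covariation. The size of the gain depends on the model, and her trusted subset will measure it. With that routine validation done, she should use the joint predictions and keep her present partners. Nothing about these inputs calls for discarding pairs or returning to single-sequence folding.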